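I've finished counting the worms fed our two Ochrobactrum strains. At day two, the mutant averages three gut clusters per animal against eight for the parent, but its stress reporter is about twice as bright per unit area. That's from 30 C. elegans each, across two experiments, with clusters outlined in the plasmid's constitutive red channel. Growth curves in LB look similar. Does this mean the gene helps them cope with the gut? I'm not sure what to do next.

Possibly, but the reporter itself could be altering clustering, since heavier expression may burden the mutant more. Fewer clusters could also reflect reduced feeding or plasmid loss, and LB growth doesn't test stress tolerance or reporter effects in worms. The mutant's reporter might also be brighter everywhere.

First, compare reporter/red ratios in your existing images, since denser clusters look brighter per area, and check that both experiments agree. Then image both strains straight from the lawn. A difference appearing only in worms points toward the gut.

For a third experiment, count clusters in separate worms fed red-only versions of each strain. Trust the stress readings only where a strain's two versions match in cluster number, size and compactness. Also wash and grind about ten worms per sample, plating with and without the plasmid's antibiotic to separate poor colonization from plasmid loss. Include a two-hour feeding sample for uptake and a 24-hour chase on unlabeled food for persistence.

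If uptake matches but persistence falls in the red-only mutant, complement the gene. Rescue of both phenotypes would make a good case.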